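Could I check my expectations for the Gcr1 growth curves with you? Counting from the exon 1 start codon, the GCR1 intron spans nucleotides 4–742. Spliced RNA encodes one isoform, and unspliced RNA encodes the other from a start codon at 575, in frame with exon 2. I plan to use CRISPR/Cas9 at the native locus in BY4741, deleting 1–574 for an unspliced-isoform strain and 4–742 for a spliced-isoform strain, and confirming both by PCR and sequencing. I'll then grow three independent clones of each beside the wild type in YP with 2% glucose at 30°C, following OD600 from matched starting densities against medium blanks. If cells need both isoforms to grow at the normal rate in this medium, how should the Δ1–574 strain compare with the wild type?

Deleting nucleotides 1–574 removes the exon 1 start codon and the 5′ splice site while retaining the promoter and the start codon at 575. Nucleotides 575–742 supply 168 bases, or 56 codons, in frame with exon 2, so the allele should produce the intact unspliced isoform.

One concern is whether the other isoform could still arise. The 3′ splice site remains, but the normal donor and that isoform's own start codon are gone. Cryptic splicing or downstream initiation would have to supply a functional substitute in useful amounts, and nothing given suggests that. A second concern is dosage, since the shorter leader and loss of splicing may raise production of the unspliced isoform. If both isoforms are truly required, however, more of one should not replace the other, although it could affect the size of the defect.

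Under that assumption, the Δ1–574 strain should grow more slowly than the wild type, with a longer exponential doubling time and a later rise in OD600, though it may reach a similar final density. The Δ4–742 strain should also be slower, not necessarily by the same amount. Restoring growth with a copy encoding the missing isoform would confirm the cause.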